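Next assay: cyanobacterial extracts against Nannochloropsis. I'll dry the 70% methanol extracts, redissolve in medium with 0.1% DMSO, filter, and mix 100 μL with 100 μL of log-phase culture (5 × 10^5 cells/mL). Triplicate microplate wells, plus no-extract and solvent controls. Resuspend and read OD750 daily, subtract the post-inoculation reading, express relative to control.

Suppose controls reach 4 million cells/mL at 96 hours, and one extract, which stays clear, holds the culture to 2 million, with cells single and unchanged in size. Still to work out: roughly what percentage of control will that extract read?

Mixing equal volumes halves the inoculum, so each well starts at 0.25 million cells/mL. Subtracting the post-inoculation reading removes that starting biomass along with the constant background from plate and medium. Controls therefore gain 3.75 million cells/mL and treated wells gain 1.75 million.

Converting those gains into optical density requires OD750 to be proportional to cell number. Proportionality fails in dense suspensions, where multiple scattering compresses the higher reading and would make the treated culture look closer to the control. That generally becomes important at optical densities above roughly 0.5 to 1. Nannochloropsis cells are only about 2 to 4 μm across, and 200 μL in a 96-well plate gives a light path of about 0.6 cm. As a rough estimate, 4 million cells/mL will read around 0.1, comfortably within the linear range. Even a 5% compression of the control's increase would move the result by only two or three percentage points.

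The extract could also alter the signal per cell or contribute its own. Here the cells remain single and unchanged in size, and the extract stays clear, so clumping, swelling and precipitation are not at work. Changes in pigment content matter little at 750 nm, where chlorophyll barely absorbs, and resuspension before reading deals with settling.

The extract should read about 47% of control, from (2 − 0.25)/(4 − 0.25), which corresponds to about 53% inhibition of the biomass increase over 96 hours. This is slightly below the 50% ratio of final cell counts because the inoculum has been subtracted.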